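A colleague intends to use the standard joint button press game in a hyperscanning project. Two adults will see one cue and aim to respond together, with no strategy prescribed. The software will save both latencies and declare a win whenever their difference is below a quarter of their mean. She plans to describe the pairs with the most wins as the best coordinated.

That description needs more than wins. Two people reacting at top speed often pass this test, and two who linger get a more generous tolerance. Since laboratories report differing results, she should inspect pilot latencies and unscaled gaps herself.

Should many pairs race and win, it is worth tapering the tolerance smoothly at short latencies while telling players that haste increases the difficulty. The equation stays private. Whether this changes behavior is unsettled and calls for another pilot. I recommend approving the pilot now and dropping the ranking by wins alone.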